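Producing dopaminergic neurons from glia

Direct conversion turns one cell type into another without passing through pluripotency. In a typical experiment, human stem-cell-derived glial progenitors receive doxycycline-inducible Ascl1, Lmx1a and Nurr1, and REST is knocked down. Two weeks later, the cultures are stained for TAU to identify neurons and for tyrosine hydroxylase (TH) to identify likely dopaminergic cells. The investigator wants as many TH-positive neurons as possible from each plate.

The starting cells are glial progenitors, and that determines the medium. Convert them in B27/Neurobasal with trophic factors and continuous doxycycline, adding no CHIR99021, SMAD inhibitors or valproate. The familiar combination of NDiff227 and those additives makes similar numbers of neurons, but its TH efficiency is around tenfold lower. Adult fibroblasts have different needs, favoring an N2-supplemented base and benefiting from CHIR99021. These preferences rest on little replication, so confirm them for each new line by comparing TH counts across media in separate batches.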